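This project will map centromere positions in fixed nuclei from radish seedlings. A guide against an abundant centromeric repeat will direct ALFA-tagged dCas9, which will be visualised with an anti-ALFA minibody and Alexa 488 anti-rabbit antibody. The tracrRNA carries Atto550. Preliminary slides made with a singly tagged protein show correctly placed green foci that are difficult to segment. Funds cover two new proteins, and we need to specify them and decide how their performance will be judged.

First, we will raise the tag count to twelve by placing six ALFA copies at each terminus, followed by a C-terminal histidine tag. The second protein, with three per terminus, will serve as a comparator. Although that shorter design looks safer for dCas9, it should give only half the signal, since brightness grows almost proportionally between three and twelve tags.

We exclude twelve per terminus because it labels more weakly with higher background. Both proteins will have five-residue glycine-serine linkers. We will not spend a construct on testing these, as short linkers bring no measurable gain.

Protein concentrations, staining and exposures will be matched, and antibodies will be titrated against a no-guide control. For 25 to 50 nuclei per protein, we will confirm that green and red foci coincide and calculate:

Relative signal = (green foci − green background) / (red foci − red background).

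Background will be sampled within nuclei, outside foci. Absolute intensities will also be reported, because normalisation can mask weak binding. Evidence for this layout is limited, so the radish measurements will decide its adoption.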